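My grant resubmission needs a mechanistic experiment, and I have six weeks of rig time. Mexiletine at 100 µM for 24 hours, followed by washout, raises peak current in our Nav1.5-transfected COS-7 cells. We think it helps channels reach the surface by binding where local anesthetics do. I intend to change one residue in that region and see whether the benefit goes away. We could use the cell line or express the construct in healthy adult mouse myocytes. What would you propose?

I would propose Y1767A in your cell line. Reviewers may expect F1760A because it cripples acute block, so explain that prolonged mexiletine still increases its current. Choosing it alone could make a correct hypothesis look refuted, whereas Y1767A essentially eliminates the increase. Skip the healthy myocytes, where even wild-type current is unlikely to rise.

Use the first two weeks to build the mutant and estimate sample size from your existing variance. Over the next three, prepare matched drug and vehicle dishes from each wild-type and mutant transfection, keeping your exposure and washout. Patch in approximately 15 mM sodium from around −140 mV, after establishing that this removes inactivation in both channels.

Your figure should show treated current density relative to vehicle, with the prediction that only wild type rises. Support it with a construct-by-treatment interaction that accounts for cells sharing a transfection.

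Reserve the final week for surface staining, because current alone cannot demonstrate trafficking. Present binding as a supported but unproven explanation, since the evidence is indirect and the mutation might disturb folding or gating.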